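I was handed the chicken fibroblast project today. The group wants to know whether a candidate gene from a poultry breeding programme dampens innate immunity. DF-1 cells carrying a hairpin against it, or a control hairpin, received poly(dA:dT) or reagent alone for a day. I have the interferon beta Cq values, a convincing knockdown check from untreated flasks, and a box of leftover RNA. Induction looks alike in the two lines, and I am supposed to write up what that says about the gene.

I must first measure the candidate transcript in the stimulated RNA. Untreated flasks cannot vouch for it, because transfected DNA can bring a silenced message back without shifting it in control cells. That rests on little evidence, and chicken cells may differ, so I will check.

Taking ΔCq as candidate minus reference, I will compute R = 2^−(ΔCq_knockdown − ΔCq_control) within each treatment. If R is low with reagent alone but nears 1 with DNA, my lines converged. I would then report the question as open and request a knockout.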